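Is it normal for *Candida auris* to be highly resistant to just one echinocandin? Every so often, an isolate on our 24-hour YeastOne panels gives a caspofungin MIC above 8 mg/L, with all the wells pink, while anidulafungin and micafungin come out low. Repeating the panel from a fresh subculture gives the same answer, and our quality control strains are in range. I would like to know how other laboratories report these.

That pattern often belongs to a wild-type isolate. Caspofungin can suppress growth while leaving enough metabolic activity to turn the dye pink, probably through the same paradoxical effect that causes stray pink wells at high concentrations. Another panel can simply reproduce it, and your quality control strains need not show it.

Look at how much yeast is actually in the wells. Using a magnifying mirror, move up the caspofungin row until the growth is about half that in the drug-free well. Report that concentration, with a comment that it was read by growth. Reserve ">8" for rows where growth never drops that far.

Then check what "low" means for the other two drugs, still using their first purple or blue wells. If both are 0.25 mg/L or less, a mutation is unlikely. If either is higher, request *FKS1* sequencing or another confirmatory test, even below the CDC breakpoint.

This approach is off-label and rests on thin evidence, so try it first with blinded readers on isolates of known genotype.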